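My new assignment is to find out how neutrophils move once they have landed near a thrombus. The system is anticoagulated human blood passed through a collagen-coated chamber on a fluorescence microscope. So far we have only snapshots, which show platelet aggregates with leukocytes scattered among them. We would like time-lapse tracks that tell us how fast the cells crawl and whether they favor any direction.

Most people would grow the thrombi, then flush with buffer for a clearer picture. That would suppress what I am after. Without flowing blood, even healthy neutrophils slow down and stop favoring upstream, probably because only growing thrombi sustain the attractant. Pausing the pump does the same.

I will therefore add the dyes directly to whole blood, perfuse at 100 s⁻¹ for ten minutes, and film for twenty more with that flow unchanged, outlining the thrombi repeatedly as they enlarge. The size of the slowing is poorly established, so I will check it in a separate flushed chamber.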